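Non-metabolic loss of the hydrophobic drug tamoxifen differs by tens of percentage points between microsome preparations, even in glass at matched protein concentration. Without the cofactor NADPH, roughly half goes missing with liver microsomes or buffer alone, but much less with Chinese hamster ovary (CHO) cell microsomes. Subtracting one shared no-NADPH control therefore misleads. A control that loses less drug can create the entire apparent turnover, and one that loses more hides real metabolism.

Why the preparations differ is unknown. Adsorption to vessels and pipettes is an untested explanation for the loss, and drug coming out of solution remains possible.

Whatever the cause, give each preparation its own control. This approach is used in practice, although without a side-by-side comparison against shared controls. It does not prevent the loss, so report measured drug concentrations alongside nominal ones.

1. Incubate every preparation with and without NADPH under otherwise identical conditions, alongside a microsome-free blank.
2. Within each preparation, calculate the percentage of the dose depleted as 100 × (parent drug without NADPH − parent drug with NADPH) / parent drug added. Report a difference within replicate scatter as unresolved.
3. When background loss or scatter rivals depletion, measure metabolites against authentic standards, subtracting any in that preparation's control. Treat totals as lower bounds. Products may also be lost unequally, so check their recovery before comparing preparations.

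Before sharing a control, incubate each preparation in triplicate without NADPH, using your assay's conditions, sampling and extraction. Measure parent drug at the start and end against the same dose prepared directly in extraction solvent. If the differences between preparations and the scatter are both small relative to the depletion you need to detect, share the control under those conditions. Otherwise, keep separate controls. This check detects unequal loss but does not identify its cause.

The effect is established for 100 µM tamoxifen within two hours, in human liver versus CHO microsomes at 0.5 mg/mL protein. Do not assume that other drugs, concentrations or preparations are safe. One control can still serve replicates from the same batch under identical conditions, and parent depletion is sound when it far exceeds a small, reproducible loss in matched controls.

With only an unchecked, borrowed control and no metabolite data, report the parent drug recovered and give no turnover estimate, even provisionally. Share a control only where recovery is shown to match, and otherwise give each preparation its own.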